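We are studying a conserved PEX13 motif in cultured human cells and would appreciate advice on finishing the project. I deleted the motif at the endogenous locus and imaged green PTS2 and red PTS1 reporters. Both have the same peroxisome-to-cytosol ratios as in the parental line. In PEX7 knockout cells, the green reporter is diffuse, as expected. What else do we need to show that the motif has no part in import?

Most people would image more clones, but that only measures the same condition more precisely. PEX7 is reused, and if your cells have plenty to spare, delivery can look normal while much of it gets stuck.

Make PEX7 abundance the variable. Titrate a knockdown in parental cells, following the protein by immunoblot, and choose a low level that still supports import. A tenfold reduction is a starting guess based on limited yeast evidence, so your own titration must decide. Bring the mutant to the same level, keep the knockout control, and measure both reporters with and without knockdown.

A green deficit that appears only in the depleted mutant, with red unchanged, means the motif is required when PEX7 is limiting. Loss of both suggests a general defect.

Depletion cannot separate weak entry from poor recycling, so fractionate undepleted cells too. Start with a 2,000g clearing spin and a 20,000g pellet, and compare pelleted with total PEX7. Mutant enrichment suggests trapping, particularly if it vanishes without the coreceptor, the long isoform of PEX5. Placing PEX7 inside the organelle requires protease protection.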